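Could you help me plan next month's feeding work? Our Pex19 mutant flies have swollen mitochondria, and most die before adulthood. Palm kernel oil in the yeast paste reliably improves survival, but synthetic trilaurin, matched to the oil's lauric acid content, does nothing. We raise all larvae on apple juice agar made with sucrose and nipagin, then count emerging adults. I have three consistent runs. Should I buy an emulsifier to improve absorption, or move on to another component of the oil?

The nipagin in your agar stands out. It can harm mitochondria, and your mutants' mitochondria are already damaged. If trilaurin is mildly toxic too, the combined burden could erase its whole benefit, even on plates where the oil works. Test this before buying anything.

Pour fresh agar with and without nipagin. On each, offer plain paste, trilaurin and oil, keeping your present doses and delivery. Run mutants and healthy controls, starting with five plates of 25 first-instar larvae per condition. Record microbial growth, and watch for even slight losses among healthy flies fed trilaurin.

For each agar, subtract survival on plain paste from survival on trilaurin. The benefit without nipagin minus the benefit with it estimates masking. Calculate its confidence interval with plates as replicates.

If trilaurin beats plain paste on nipagin-free agar, it is sufficient there, and you can compare it with the oil. Otherwise, examine purity, dose, uptake and combinations. The evidence for masking comes from one mutant and the mechanism is untested, but this check is cheap.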